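To link nerve damage with brain chemistry, researchers correlate spinal fluid proteins with MRI measures of water movement. Enlarged fluid cavities in older brains may both dilute the proteins and contaminate the images, creating an association that recruiting more people would only make more convincing.

Geneticists compare disease genes with random genes to see whether their network connections are special. Disease genes cluster in functions that are unusually connected anyway, so the contrast is usually overstated, however many random sets are drawn. Both measures may carry a passenger variable, which repetition cannot remove.

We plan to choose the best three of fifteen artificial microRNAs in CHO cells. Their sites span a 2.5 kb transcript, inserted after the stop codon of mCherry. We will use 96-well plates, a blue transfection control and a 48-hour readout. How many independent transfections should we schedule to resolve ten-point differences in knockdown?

The passenger here, like cavity size or gene function, would be distance from the fluorescent protein. In shRNA assays with GFP, long inserts can understate knockdown and distal sites tend to look weaker, for uncertain reasons. We should suspect this in mCherry too. If it applies, extra replicates would give us confidence in the wrong three.

The imaging researcher can adjust statistically, but this trend is too scattered for that. One full-length reporter does not guarantee fair ranks, so settle the constructs before the replicate count.

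1. Build overlapping reporters of about 400–650 bp, each directly after the stop codon.
2. Pilot each microRNA on its own fragment and on the long reporter, with controls for every construct. A length or position bias should appear as better knockdown on fragments.
3. Calculate replicate numbers from the variation on the short reporters.
4. Treat gaps smaller than the disagreement between overlapping fragments as ties.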